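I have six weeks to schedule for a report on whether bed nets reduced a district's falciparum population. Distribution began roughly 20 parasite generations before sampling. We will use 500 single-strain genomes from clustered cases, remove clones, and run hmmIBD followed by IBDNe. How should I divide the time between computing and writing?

The writing depends on matching a bend in a curve to a date, using samples that may include immediate family. But a fitting procedure needn't put a distortion at the age of the data responsible. Very recent ancestry can disturb the estimate for a much earlier period.

Clustered cases may yield siblings, which survive clone removal. Their segments, less than 1.5 generations old, can help create an IBDNe dip at about generation 20, however good the calls. That falls right on the net campaign, which I might wrongly credit. The evidence is a few simulations, and other groups' results are uneven, so checking has to come before drafting.

Weeks one to three go to simulating a smooth history matched to our data and fitting true and called segments, with and without those under 1.5 generations old. Week four goes to calibrating pruning by shared genome fraction, since I can't age real segments and excessive pruning can inflate recent sizes. In week five I'll rerun our genomes at thresholds spanning 0.25 to 0.5, always at 2 cM, because longer cutoffs keep sibling segments and damage older estimates. Week six is for writing up the broad trend, with any dip labelled a possible artifact unless surveillance records independently support it.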